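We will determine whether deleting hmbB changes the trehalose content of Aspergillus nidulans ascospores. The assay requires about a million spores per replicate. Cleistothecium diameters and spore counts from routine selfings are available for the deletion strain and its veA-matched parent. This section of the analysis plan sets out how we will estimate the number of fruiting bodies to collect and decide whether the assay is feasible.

Budgeting from routine taped plates could wrongly rule out the assay, because this mutant stays nearly barren on them, as on ordinary unsealed plates. We will instead grow both strains unsealed on 40–45 mL of agar per 9 cm dish and count spores from normal-sized perimeter cleistothecia at four weeks. At roughly 10,000 spores each, a mutant replicate needs about 100 of these scarce bodies. That estimate is thinly supported, so pilot counts will confirm it. Waiting six weeks raises yield but leaves essentially nothing alive. Even four-week trehalose values will describe mostly nonviable spores.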